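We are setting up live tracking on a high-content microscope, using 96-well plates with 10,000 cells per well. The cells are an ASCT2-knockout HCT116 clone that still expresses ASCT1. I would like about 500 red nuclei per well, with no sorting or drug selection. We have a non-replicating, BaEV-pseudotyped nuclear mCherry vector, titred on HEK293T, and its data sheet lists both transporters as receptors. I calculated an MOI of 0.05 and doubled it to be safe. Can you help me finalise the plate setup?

At that dose, many wells could contain no red nuclei at all. Your titre mostly reflects entry through ASCT2. Human ASCT1 supports strong cell fusion with this envelope but very little vector entry, so the effective titre on your clone may be a thousandfold lower or worse. Doubling the dose cannot cover that, and spinoculation recovers only severalfold.

1. Switch to a VSV-G version of the reporter if you can. You only need a label, and VSV-G does not depend on either transporter. For a short movie, mixing in 5% dye-labelled cells may be enough.

2. If you must use BaEV, run one pilot plate at MOIs of 0.1, 1, 3 and 10. Include your exact clone, parental HCT116 and, if available, cells lacking both transporters to measure background. Treat them all identically, including any spin.

3. Counterstain the nuclei and image enough wells to count about 100 positives. At one positive per thousand cells, that takes ten whole wells per condition, so a few fields will not do.

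4. Subtract background to get the positive fraction f, and calculate the relative efficiency as r = −ln(1 − f)/MOI. Predict other doses with f = 1 − exp(−r × MOI), staying within the range you tested.

5. Multiply f by the cells per well and compare it with your target of 500. If f were 0.001 at MOI 3, r would be about 0.00033 and you would have ten red nuclei per well. No dose in the pilot would come close.

6. If the count falls short, change the label, or reconsider sorting a few positives and expanding them. Recheck both transporters afterwards, since rare positives may be unrepresentative.

The size of this gap rests on limited evidence from engineered HEK293T cells and varies between clones. Let your own pilot set the final numbers.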